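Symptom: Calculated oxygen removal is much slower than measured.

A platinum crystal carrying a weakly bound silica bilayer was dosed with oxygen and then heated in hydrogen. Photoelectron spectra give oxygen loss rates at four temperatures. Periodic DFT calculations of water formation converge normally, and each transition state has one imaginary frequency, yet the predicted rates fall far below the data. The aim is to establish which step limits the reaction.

Possible cause: The barriers depend on an assumed film position. Lateral alignment can change one by roughly 0.7 eV, and frozen silica probably adds excess repulsion because it cannot rise.

Remedy: Rebuild the pathway in two versions from the same optimized structure. Let the film relax completely in one. In the other, hold every film atom at its initial x and y while z relaxes. Keep adsorbates and upper platinum layers mobile.

Run nudged elastic bands at each step's relevant coverage, with bare platinum as a reference. Include hydrogen entering and water leaving through each silica layer. Keep the versions' energies separate.

Calculate k = (k_BT/h) exp(−ΔG‡/k_BT), apply site area and pressure factors, and solve both kinetic models. Then scale forward and reverse constants together, one step at a time, to see what controls oxygen loss. If entry dominates, even a large disagreement over water formation may be harmless.

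Interpretation: Accept shared conclusions and give ranges elsewhere. Absolute rates remain uncertain, so a closer match alone does not establish how the film moves.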